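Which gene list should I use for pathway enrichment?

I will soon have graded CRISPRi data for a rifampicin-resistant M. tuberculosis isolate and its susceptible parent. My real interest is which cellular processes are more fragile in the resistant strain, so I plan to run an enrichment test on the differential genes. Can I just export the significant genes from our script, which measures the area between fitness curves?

Widen the input first. In this kind of screen, some genes that are very sensitive in the parent become more so in the mutant and show no dose response. Area can pass over them, so a pathway rich in such genes could look unremarkable.

Leave those flat, depleted genes in. For each gene and strain, at equal generations, model log2 fold change (plus versus minus inducer) over strength s from 0 to 1. A Bayesian fit of f(s) = B/(1 + exp(−H(s − M))) works, with B the plateau, H the steepness and M a midpoint that may be negative. Don't constrain f(0) to zero.

Now compute f_resistant(0) − f_parent(0) alongside area, and take every gene for which either 95% posterior interval excludes zero. You want those with greater depletion in the resistant strain.

Calls from the intercept alone could be fitting noise. Compare their raw weak-guide strain gaps with those of similarly depleted guides from uncalled genes, where a consistent excess across several guides supports the call. Run your enrichment on the merged candidates, and show which score supplied each pathway's genes.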